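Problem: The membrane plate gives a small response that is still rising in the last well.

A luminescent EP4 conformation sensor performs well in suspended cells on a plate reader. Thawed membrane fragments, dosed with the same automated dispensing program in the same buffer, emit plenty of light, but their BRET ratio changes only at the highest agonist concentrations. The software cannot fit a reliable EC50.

Curves like this arise when the doses cover only the foot of the binding curve. Prostanoid receptors often lose affinity once cells are disrupted, and a sensor without amplification reports that loss directly. The cause is unknown. Matching ions, omitting detergent or adding ATP and GTP is unlikely to restore binding.

1. Reset the expected EC50, which matters most. Allow 10 to 30 times the intact value for membranes, or five to ten times for sensors in permeabilized cells.
2. Reprogram the dispenser for eight half-log concentrations from 0.3 to 1,000 times the intact EC50, within solubility limits. This reaches about 97% of maximum after a 30-fold shift.
3. If there is spare material, first inject a concentration A of ten times the intact EC50, then saturate the same well. Express the first response as a fraction f of the saturated response. For a Hill slope of one, EC50 = A(1 − f)/f. Fractions of 0.91, 0.50 and 0.25 correspond to no shift, tenfold and 30-fold. Adjust the range to suit.
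4. Include intact cells, and establish saturation in each preparation before normalizing.
5. Examine raw baselines and amplitudes. A sensor that stays flat may already be active, in which case extra agonist may not help.
6. Test for altered affinity with antagonist Schild plots, or with exponential washout rates if perfusion is available. State the preparation beside every value.
7. If you follow up with a G protein assay in permeabilized cells, titrate GTP around 1 µM, subtract the GTP-only signal and verify that apyrase eliminates signalling. Low GTP can mask affinity loss.

These allowances rest on one laboratory's HEK293-derived cells, and results elsewhere are inconsistent, so verify the shift on your own plates. Homogenized membranes, native tissue and untested prostanoid receptors are extrapolations, and the factors should not be applied to GPCRs generally.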